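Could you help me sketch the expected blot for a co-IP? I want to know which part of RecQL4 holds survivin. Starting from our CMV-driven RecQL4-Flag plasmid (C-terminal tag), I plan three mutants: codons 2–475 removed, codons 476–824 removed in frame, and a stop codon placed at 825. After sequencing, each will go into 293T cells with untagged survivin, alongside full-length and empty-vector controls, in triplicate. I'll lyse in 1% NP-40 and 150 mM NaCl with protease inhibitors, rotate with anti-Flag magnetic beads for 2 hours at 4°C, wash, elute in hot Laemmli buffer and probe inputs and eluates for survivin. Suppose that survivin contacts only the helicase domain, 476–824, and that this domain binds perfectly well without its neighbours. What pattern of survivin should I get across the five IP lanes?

Each lane needs both the helicase domain and a Flag tag to bring down survivin. The two internal deletions keep the reading frame through to the tag. The stop at 825, however, ends translation before the C-terminal Flag, so that construct makes untagged residues 1–824. It will bind survivin, but the complex will stay in the supernatant. Readthrough is unlikely to rescue it: at roughly 0.1–1%, it would give a hundredth or less of the normal tagged bait, and that trace would be nearly full-length protein.

Large deletions could also reduce expression enough to mimic lost binding. CMV-driven constructs in 293T cells might differ by a few fold, as a rough estimate, whereas erasing a clear band would probably take a tenfold drop or more. With the beads able to hold several micrograms of bait, expression differences may well show up as unequal bands, but they are unlikely to change which lanes are positive. A Flag blot of the eluates will show this, and matters most for interpreting the helicase deletion.

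Expect survivin, at about 16.5 kDa, in the full-length and Δ2–475 IPs, and only background in the Δ476–824, stop-825 and empty-vector IPs. All five inputs should contain survivin. The stop-825 result would falsely suggest that the C-terminus is also required, and the giveaway would be no Flag band in either its input or its eluate. Before cloning, replace that mutant with an in-frame deletion of codons 825–1208, so that residue 824 runs into the tag. You should then see survivin with full-length, Δ2–475 and Δ825–1208, and none with Δ476–824 or empty vector.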